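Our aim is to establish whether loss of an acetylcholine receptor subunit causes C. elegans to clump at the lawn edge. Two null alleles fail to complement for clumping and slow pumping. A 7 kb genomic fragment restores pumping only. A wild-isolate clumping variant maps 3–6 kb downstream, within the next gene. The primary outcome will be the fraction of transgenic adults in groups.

We will begin by co-injecting overlapping fosmids, each at 10 ng/µL, spanning about 30 kb upstream and 35 kb downstream and including the entire neighbor. A clone chosen merely to cover the variant could omit distant, invariant elements on either side. Controls will be each fosmid, the 7 kb fragment and the marker alone, with three lines per mixture assayed three times each. Rescue unique to the combination will prompt end trimming and a receptor-disrupted control. These flanks follow a single precedent and may exceed what is needed.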